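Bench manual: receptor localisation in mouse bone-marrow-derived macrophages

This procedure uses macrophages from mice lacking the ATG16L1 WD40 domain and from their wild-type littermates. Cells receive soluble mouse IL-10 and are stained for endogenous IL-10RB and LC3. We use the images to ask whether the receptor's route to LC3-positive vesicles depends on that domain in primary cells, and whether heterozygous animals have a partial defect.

Treat the macrophages with bafilomycin A1 before adding cytokine. Without it, expect little overlap in any genotype, probably because the receptor moves on too quickly to be caught. Such a result could wrongly suggest that the domain is irrelevant.

1. Prepare wild-type and homozygous deletion cultures beside the heterozygotes, to provide upper and lower references.
2. Pilot the timing on those references and adopt the shortest exposure that distinguishes them. Support comes only from engineered cells with added LC3B, so performance in primary macrophages needs checking.
3. **Begin with one to two hours of 75–100 nM bafilomycin in complete medium.** Slower trafficking and degradation should let receptor collect with LC3. Do not omit the drug because it inhibits LC3-associated phagocytosis in these cells. Both processes need the WD40 domain, but IL-10RB overlap becomes visible under bafilomycin. Do leave it out as a trap in phagocytosis assays.
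4. Carry out any surface labelling next, on ice and with drug present, to hold uptake until stimulation.
5. Warm the cells in medium containing bafilomycin and roughly 50 ng/ml IL-10. An initial endpoint of 30 minutes allows vesicles time to form.
6. Apply 100% methanol for five minutes at −20°C to fix for LC3 staining.
7. Record each cell's total receptor vesicles and the proportion carrying LC3. Keep both numbers, as the deletion can also reduce how many vesicles form.
8. Examine cells given drug without cytokine, and recount images with one channel displaced. Ordinary autophagosomes pile up under treatment and can coincide with receptor by accident.
9. Place heterozygotes on the scale (heterozygote − deletion)/(wild-type − deletion), treating each mouse as one replicate. If the references are indistinguishable, report the assay as inconclusive.

A positive result shows that receptor reaches LC3-positive compartments. It does not demonstrate lipidation on the membrane that holds the receptor.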